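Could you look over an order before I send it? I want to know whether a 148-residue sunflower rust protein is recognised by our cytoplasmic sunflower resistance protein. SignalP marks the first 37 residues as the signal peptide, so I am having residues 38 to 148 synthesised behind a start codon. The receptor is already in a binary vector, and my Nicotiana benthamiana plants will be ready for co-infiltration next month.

A green leaf from that construct could make you discard a real match. Predictions beyond roughly 30 residues deserve suspicion, and cutting even four residues too far can remove something needed for stability or recognition.

Order the entire spliced coding sequence instead, including its stop codon. Test it intact, but also make truncations by PCR, because some effectors give no response with the signal peptide attached. Delete 20, 26, 32 and 37 residues by adding a start codon before nucleotides 61, 79, 97 and 112. Check PrediSi too, and include its site if it differs. If you can afford only two constructs, choose the intact protein and a deletion of 20 to 26 residues.

Use one backbone, infiltrate each version with and without your receptor, and include an established recognised pair. Repeatable necrosis requiring the receptor supports recognition, even from one version. If the intact protein beats your original design, suspect overtrimming. If everything stays green, try resistant and susceptible sunflower if feasible. There is too little evidence to say how often either design fails, so let your panel decide.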